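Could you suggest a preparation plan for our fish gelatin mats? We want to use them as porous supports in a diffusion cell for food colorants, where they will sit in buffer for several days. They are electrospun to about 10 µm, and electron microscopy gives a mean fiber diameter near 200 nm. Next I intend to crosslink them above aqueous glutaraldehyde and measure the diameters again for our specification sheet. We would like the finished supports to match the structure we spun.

Respin the gelatin onto roughly 175 µm of polyvinylpyrrolidone (PVP) fibers and crosslink the layers together. Otherwise, the damp vapor can thicken and weld your fibers, while reducing exposure costs durability. The PVP slumps into a film, seemingly capturing water and leaving the gelatin fibrous.

Start with 90 minutes over 25% glutaraldehyde in a fume hood. Secure the dry stack in your diffusion cell, dissolve the backing with buffer, then quench and rinse.

Treat this as unproven for your fish gelatin. Measure about 100 fibers before and after exposure, with and without backing, and confirm survival in buffer.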